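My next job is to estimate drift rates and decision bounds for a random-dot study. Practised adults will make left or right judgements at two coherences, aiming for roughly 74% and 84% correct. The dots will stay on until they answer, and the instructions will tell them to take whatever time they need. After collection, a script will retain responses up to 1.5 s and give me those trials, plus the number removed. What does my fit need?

That 1.5 s figure makes me think of practised response deadlines. Under those, estimated accuracy in motion tasks can fall to around chance at the limit even though people seldom miss it. Labs have had mixed results, so with a real deadline I would check omissions and late accuracy before choosing a model.

Here, though, the limit exists only in a script that runs after everyone has gone home. Participants cannot adapt to it. Simple truncation describes exactly what happens to these data, and I have no reason to force accuracy to 50% at any particular time.

First, I'll tabulate retained and removed trials for each person and coherence. I'll also compute ordinary accuracy and response time summaries, labelled as applying to responses within 1.5 s.

Second, I'll set up the usual fixed-bound diffusion model, with a drift rate for each coherence, a bound separation, a non-decision time and drift variability across trials.

Third, I'll account for the cut in the likelihood. If f(c, t) is the predicted density for choice c at time t, and F(1.5) is the probability of either response by 1.5 s, each retained trial contributes f(c, t)/F(1.5). This matters most, because without the denominator I would be treating a trimmed distribution as complete and biasing the parameters.

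Fourth, I'll maximize the summed log likelihood for each participant from several starting values.

Fifth, I'll simulate from the fitted parameters, run the same trimming script, and compare accuracy and response time quantiles with the observations. I'll also compare 1 − F(1.5) with the fraction actually removed.

Finally, I'll refit the simulated data to confirm that my trial counts let me recover drift and bound.

I'm going ahead with fixed bounds and the truncated likelihood.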